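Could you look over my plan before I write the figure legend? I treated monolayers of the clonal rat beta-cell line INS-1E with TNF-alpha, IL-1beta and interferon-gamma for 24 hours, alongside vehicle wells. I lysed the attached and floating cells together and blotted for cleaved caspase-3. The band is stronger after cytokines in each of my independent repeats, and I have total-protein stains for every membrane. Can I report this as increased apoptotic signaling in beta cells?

Go ahead and report it, naming the cell line. Normalize each cleaved caspase-3 band to its lane's total protein, confirm that the exposures are unsaturated, and compare cytokines with vehicle across your independent repeats. Attribution becomes a problem in whole islets, where this cytokine mix kills both beta and non-beta cells and a lysate blends their signals. There, survival has to be measured for each population. Your wells contain only INS-1E cells, so no alpha or delta cells could have contributed to the band. The ordinary blot supports your statement.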